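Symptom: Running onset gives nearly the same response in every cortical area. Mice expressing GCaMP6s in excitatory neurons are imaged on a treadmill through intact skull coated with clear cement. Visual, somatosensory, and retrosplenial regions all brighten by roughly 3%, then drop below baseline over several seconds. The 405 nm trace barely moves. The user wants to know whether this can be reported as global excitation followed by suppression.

Possible cause: Blood absorption may contribute to both phases. Under intact skull, GFP alone can show a fast increase and a slow decrease. A quiet 405 nm trace does not exclude this, because violet light samples tissue and blood differently.

Test: Prepare mice expressing only GFP in excitatory neurons, with the same cement, optics, and treadmill. Run them through your entire pipeline. Calculate ΔF/F = (F − F0)/F0 against the resting baseline and compare each region at matched speeds. If corrected GFP is flat both early and late, keep the correction. If you tune it, validate it on other GFP mice.

Remedy: Estimate GCaMP minus GFP, resampling animals and then onsets. Accept only clear differences, since brightness and background make the subtraction approximate. Where feasible, replace the skull with glass, which removes most of the fast transient but leaves the slow dimming. This advice rests on one laboratory's controls, so check it locally.

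Until then: Report the fluorescence changes and state that their neural contribution is undetermined.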